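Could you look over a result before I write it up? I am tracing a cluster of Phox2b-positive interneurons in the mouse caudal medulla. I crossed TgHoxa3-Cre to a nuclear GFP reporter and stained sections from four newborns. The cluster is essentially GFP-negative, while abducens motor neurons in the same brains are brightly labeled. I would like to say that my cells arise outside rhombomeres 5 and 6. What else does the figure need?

It needs a driver that reaches caudal r6. TgHoxa3-Cre covers r5 and rostral r6, and your abducens control, being from r5, cannot expose that gap.

Cross MafB-Cre, which covers all of r6, and Egr2-Cre separately to your reporter. At E11.5, verify how far each domain extends behind the Egr2-Cre r5 stripe. Then score your cluster. Labeling by all three drivers indicates r5, by all except Egr2-Cre indicates rostral r6, and by MafB-Cre alone suggests caudal r6, provided the neurons do not express Cre later. Claim another origin only if verified MafB-Cre also leaves them unlabeled.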